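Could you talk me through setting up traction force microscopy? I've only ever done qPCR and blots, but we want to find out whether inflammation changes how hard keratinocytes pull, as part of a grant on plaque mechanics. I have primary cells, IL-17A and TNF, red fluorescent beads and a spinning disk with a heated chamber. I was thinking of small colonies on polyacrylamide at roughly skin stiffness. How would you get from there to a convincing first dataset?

Small colonies on polyacrylamide will work well, but choose stiffness for measurable bead movement, since quoted skin values vary enormously. I'd start near 8 kPa, going softer if beads barely move.

1. Cast gels about 70 to 100 µm thick on aminosilane and glutaraldehyde-treated glass-bottom dishes, using a published recipe and 0.2 µm beads. Verify stiffness by indentation, because traction scales with it.
2. Activate with sulfo-SANPAH and UV, then coat overnight with 0.1 mg/mL collagen I.
3. Seed early-passage cells sparsely, aiming for isolated colonies of 4 to 10 cells. Keep calcium consistent, using about 1.2 mM for cohesive junctions, and withdraw any ROCK inhibitor several days beforehand.
4. Treat for 24 hours with vehicle or 50 ng/mL IL-17A plus 10 ng/mL TNF.
5. Let the chamber equilibrate, then image cells and surface beads at 40x, saving positions. Add SDS without nudging the dish and reimage for the relaxed reference.
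6. Correct drift and run Fiji's PIV and FTTC plugins with identical settings throughout.

Report RMS traction and strain energy per colony area, since cytokines can change colony size. Aim for 15 to 20 colonies per condition from each of three donors, with donor as the replicate. Practise first on untreated cells: 10 µM Y-27632 should sharply reduce traction, and empty fields give your noise floor. Confirm stimulation by DEFB4A qPCR.

For the grant, don't equate colony traction with plaque tension. Psoriasis-like cytokines can raise myosin phosphorylation in monolayers, even on soft gels, yet lower it in stratified epidermis. Your cytokine pair may differ, so stain treated and untreated reconstructed epidermis for phospho-myosin too, remembering that staining doesn't measure force.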